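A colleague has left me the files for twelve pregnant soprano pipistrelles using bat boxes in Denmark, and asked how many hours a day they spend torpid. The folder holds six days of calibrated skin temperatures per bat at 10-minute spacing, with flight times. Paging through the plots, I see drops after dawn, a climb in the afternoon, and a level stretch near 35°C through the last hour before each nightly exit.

Can I trust the evening readings as a baseline? They mislead when bats stay chilled for long periods and leave with their skin still cool, because a threshold hung from a cold baseline misses torpor. That is when an upper percentile of the whole record is worth trying. Here every exit follows an hour near 35°C, so the baseline is plainly warm and the ordinary pre-emergence approach will do.

I'll average each female's final readings before departure and take off 3°C, which should put thresholds near 32°C. Any run of two or more readings beneath her threshold counts as a bout. I'll sum those bouts between her last return and the following exit, skip days with more than an hour of gaps, and convert to hours. Each day's lowest reading goes in the table as well.

My note back will give the thresholds and explain that the margin is a convention applied to skin temperature. Shifting it a degree either way will show how much the totals depend on it.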